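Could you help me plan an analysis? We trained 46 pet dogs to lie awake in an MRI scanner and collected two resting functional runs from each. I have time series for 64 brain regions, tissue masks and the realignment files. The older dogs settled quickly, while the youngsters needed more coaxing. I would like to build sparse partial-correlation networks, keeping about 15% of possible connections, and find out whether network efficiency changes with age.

Regress the global signal out of every regional series before you estimate any network. Average over the brain at each frame to get g, fit x = a + b·g + e for each region, and give graphical lasso only the residuals e.

Your youngsters probably moved more, and graphical lasso alone remains sensitive to motion at about 5–25% density, becoming largely insensitive only in denser graphs. At 15%, fidgeting could pass for an age effect. Entering g as a 65th series sounds equivalent, since partial correlations condition on everything else, but expect it to leave the motion dependence where it was. The penalty may suppress that node's edges, though the explanation is unsettled.

Here is the running order.

1. Remove drift, white matter and cerebrospinal fluid signals, and 24 motion terms: the six realignment parameters, their previous-frame values, and the squares of both. Motion effects will survive this, even if you censor bad frames.

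2. Apply the global regression above. Keep a copy without it, because it can distort differences between young and old dogs.

3. Tune each dog's penalty to reach matched densities from roughly 2% to 50%. Matching makes graphs comparable but does not clear them of motion.

4. In both copies, correlate efficiency with mean framewise displacement at every density. Bootstrap the difference between correlations, using the same resampled dogs for both copies.

5. Fit efficiency ~ age + mean displacement + mean connectivity, where the last term is each dog's average pairwise correlation. Adjusting edges beforehand as well offers no clear gain. If age and movement are closely linked, this model may also remove real aging effects.

The evidence for this advice is narrow and comes from humans, so let step 4 tell you how well it carries over to dogs.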